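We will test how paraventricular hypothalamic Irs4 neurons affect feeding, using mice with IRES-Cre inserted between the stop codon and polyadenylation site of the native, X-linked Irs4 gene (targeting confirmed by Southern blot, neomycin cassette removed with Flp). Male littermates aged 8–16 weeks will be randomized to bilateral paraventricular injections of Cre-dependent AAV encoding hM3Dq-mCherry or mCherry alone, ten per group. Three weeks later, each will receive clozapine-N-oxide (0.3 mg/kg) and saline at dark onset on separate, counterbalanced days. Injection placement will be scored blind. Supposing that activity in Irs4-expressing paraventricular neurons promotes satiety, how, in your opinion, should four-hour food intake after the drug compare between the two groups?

Consider what an Irs4 neuron experiences. In a male, its single X chromosome supplies one transcript encoding both IRS4 and Cre, so there is no X-inactivation mosaicism. Could Cre nevertheless appear in the wrong cells? That would have to be widespread to change the result, which is unlikely with a verified knock-in under native regulation and the neomycin cassette removed. A cell that expressed Irs4 only during development has lost its Cre by the time the virus arrives. Weaker translation from the IRES would mainly miss a few low expressers.

Over three weeks, the infected neuron accumulates hM3Dq, which stays largely silent. Within roughly 15–30 minutes of the drug injection, Gq signalling depolarizes it and raises its firing for several hours, just as the mouse begins its main meals. Some drug converts to clozapine, but appreciable sedation is unlikely at 0.3 mg/kg, and the mCherry mice share that exposure.

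If these neurons promote satiety, the hM3Dq mice should eat less over four hours after the drug than the mCherry mice, and less than on their own saline day. Controls should eat about the same on both days, and the groups should be similar after saline.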